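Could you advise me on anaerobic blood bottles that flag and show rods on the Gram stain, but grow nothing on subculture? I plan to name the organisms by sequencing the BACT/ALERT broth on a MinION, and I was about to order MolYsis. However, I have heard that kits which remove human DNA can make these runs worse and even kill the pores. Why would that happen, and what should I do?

In at least one laboratory, MolYsis and the QIAamp DNA Microbiome kit give dilute, impure DNA from positive broth, and no usable sequence. The pore loss that people describe is most likely due to carried-over contaminants. Depletion itself probably adds to the impurity, because a host-removal spin is said to spoil otherwise good extracts too, but the kits' purification chemistry could be responsible instead.

Whatever the cause, you have little to gain. Typically only about a third of the bases from a positive bottle are human, and perfect depletion would give you roughly 60% more microbial data.

Within 28 hours of flagging, extract 1–1.5 mL of untreated broth with the non-depleting QIAamp BiOstic Bacteremia kit. If A260/230 is under 2.2 or A260/280 is under 1.8, clean up with 1.8× AMPure XP beads, though these do not rescue extracts from the other two kits. Run rapid libraries on an R10.4.1 flow cell, remove human reads with NoHuman, and classify the rest, noting the human share in your first few bottles. Order BiOstic for this project.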